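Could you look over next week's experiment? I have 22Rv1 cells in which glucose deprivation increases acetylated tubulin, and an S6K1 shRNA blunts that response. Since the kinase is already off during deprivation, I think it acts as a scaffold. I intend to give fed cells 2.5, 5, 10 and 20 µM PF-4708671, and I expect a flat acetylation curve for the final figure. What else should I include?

Add a phospho-Thr389 blot, and prepare for a curve that slopes downward even if your scaffold idea is right. Deprivation leaves S6K1 idle and dephosphorylated. Your compound leaves it idle and heavily phosphorylated, possibly favoring the nucleus. If the scaffold must be dephosphorylated and cytoplasmic, the drug will behave much like your shRNA.

Harvest your four doses at three hours, and add a 10 µM time course, matched solvent controls and a glucose-deprived plate. From each lysate, read phospho-Thr389 over total S6K1, phospho-S6 over total S6, and acetylated over total α-tubulin. Divide each ratio by its control. I would expect the first to climb and the other two to sink with drug. Trust phospho-S6 as your sign of inhibition.

I cannot promise the effect or its size in 22Rv1, because the evidence covers just one prostate line. For the final figure, try rescuing your knockdown with shRNA-resistant wild-type, kinase-dead and Thr389 variants, keeping S6K2 compensation in mind. Also check where S6K1 sits and whether the compound still acts without it.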